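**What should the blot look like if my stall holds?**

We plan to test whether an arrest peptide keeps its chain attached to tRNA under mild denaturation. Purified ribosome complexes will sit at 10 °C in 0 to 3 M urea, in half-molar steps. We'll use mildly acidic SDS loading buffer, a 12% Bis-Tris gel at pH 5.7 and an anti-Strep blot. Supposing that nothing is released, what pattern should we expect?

**Best answer**

Most people would worry about the ester bond hydrolysing during the run, but your acidic buffer and gel protect it.

Think instead about the assumption that one species always has one position, whatever it was kept in beforehand. A sample's earlier treatment can still show after denaturation, so a row of bands can bend without anything having been cut off.

Here the earlier treatment is urea and the species is peptidyl-tRNA. Even with no release, your middle lanes may sit below the urea-free lane. Anyone expecting a straight row could take that for a failing stall, proteolysis or an unfolding transition. The behaviour is known from one protein system and probably extends to others, but its cause is unsettled. I can't tell you how deep your dip will be, or whether it will recover at higher concentrations.

What is established is that prior urea can speed up peptidyl-tRNA despite SDS, and that removing the tRNA abolishes the difference. After incubation, treat a portion of every sample with RNase A and load it alongside. Those lanes should be level, and will show you where released chain really runs. Measure release as signal at that position in the undigested lanes, and box the peptidyl-tRNA wherever it lies in each.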